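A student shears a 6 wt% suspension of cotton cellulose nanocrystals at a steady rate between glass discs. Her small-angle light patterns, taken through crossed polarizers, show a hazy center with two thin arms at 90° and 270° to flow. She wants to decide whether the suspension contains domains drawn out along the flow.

These patterns form as light crosses optics, glass, and suspension, all of which can scatter.

1. Do the arms prove elongation? No, the apparatus alone can create them, despite crossed polarizers. How commonly is unknown, so she must check.

2. Which check does she need? She should record sample-free frames at identical settings with the lower disc in several rotations, since one frame might sample only clear glass.

3. What if those frames show arms even after cleaning? She should mask the same affected sectors throughout before azimuthal analysis, calling obscured peaks unresolved.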